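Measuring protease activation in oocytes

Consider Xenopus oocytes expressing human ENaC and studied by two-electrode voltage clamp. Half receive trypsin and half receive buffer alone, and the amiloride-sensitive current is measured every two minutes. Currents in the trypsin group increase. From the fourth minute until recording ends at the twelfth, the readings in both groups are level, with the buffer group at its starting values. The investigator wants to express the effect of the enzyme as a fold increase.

The ordinary ratio of plateau to baseline is appropriate. For each oocyte, subtract the current in amiloride from the current without it to obtain ΔI. Do this just before treatment and again on the plateau, then calculate:

Fold activation = ΔI(plateau)/ΔI(baseline).

Such a ratio misleads when its value depends on how long the experimenter waits. That happens in microdissected mouse tubules, where the trypsin response peaks within minutes and then fades, and where late connecting tubule and early collecting duct currents climb without any enzyme. Those recordings need a fixed early reading, corrected with mock-treated cells.

Here, the currents hold steady through the twelfth minute, and buffer leaves them at baseline. There is no decline to avoid and no spontaneous rise to subtract, so any reading on the plateau gives essentially the same answer.

Average the plateau readings for each oocyte, compute its ratio, and summarize the ratios with their spread. Present the absolute currents and buffer controls alongside them. Describe the result as the increase in current produced by trypsin, since it does not count cleaved channels.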